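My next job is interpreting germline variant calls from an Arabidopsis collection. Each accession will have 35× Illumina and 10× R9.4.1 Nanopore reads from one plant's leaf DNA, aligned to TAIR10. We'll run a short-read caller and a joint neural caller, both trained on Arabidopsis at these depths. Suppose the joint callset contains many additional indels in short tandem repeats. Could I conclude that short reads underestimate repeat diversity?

Variation between individual plants can't explain it, since both libraries come from the same one.

But I'd be treating the answer with more inputs as the truer answer. Mixing scanty, imprecise data into ample, precise data can create differences that resemble discoveries. R9.4.1 reads often misjudge repeat length, so my extra indels would sit exactly where artefacts are likeliest. I could be reporting sequencing error as diversity.

The count alone would therefore prove nothing. In humans, adding 10× of these reads to adequate Illumina can multiply error two- or threefold, hitting indels hardest, even with matched training. Labs disagree on how general that is, and for plants it's only my suspicion.

I'll take an accession with an independent, high-quality assembly, exclude it from training, match our depths, and score both callers' indels within repeats and genome-wide. Unless the joint error is smaller, I'll estimate diversity from Illumina-only calls.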